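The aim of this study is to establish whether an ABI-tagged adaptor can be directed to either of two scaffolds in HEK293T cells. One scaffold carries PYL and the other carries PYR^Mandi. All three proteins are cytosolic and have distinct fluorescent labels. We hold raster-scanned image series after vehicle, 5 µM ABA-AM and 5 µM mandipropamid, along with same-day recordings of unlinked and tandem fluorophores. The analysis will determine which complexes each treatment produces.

The primary analysis will cover both scaffolds under both ligands. Analyzing only matched pairs would assume that PYR^Mandi has lost its ancestral abscisic acid response. We instead expect weak PYR^Mandi–ABI binding at 5 µM ABA-AM, despite the presence of PYL, and no detectable PYL–ABI binding with mandipropamid.

Eligible cells will have three intensities within a threefold range. Each pair's cross-correlation amplitude will be divided by each of its two autocorrelation amplitudes, and the larger ratio retained. Cross-correlations too noisy for a meaningful diffusion fit will count as zero, while small, well-fitted signals will count as binding. We will subtract the unlinked value and scale to the tandem reference.

If ABA-AM engages both scaffolds, we will acquire a descending dose series and select a concentration giving under 10% off-target binding with clear PYL recruitment. We anticipate about 200 nM, although that estimate has only slight support, from another cell line. Finally, we will verify the choice by anchoring the scaffolds apart and measuring adaptor colocalization with each before and after treatment.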